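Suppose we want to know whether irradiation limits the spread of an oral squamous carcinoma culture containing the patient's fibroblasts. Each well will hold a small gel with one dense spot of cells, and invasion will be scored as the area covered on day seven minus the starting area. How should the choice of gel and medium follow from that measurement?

Leave collagen I out of the gel. A change in area reflects both cells advancing and their support moving, so it measures spread only while the gel stays still. With these cells packed inside, small collagen-enriched gels contract and disintegrate in roughly five days, which can mimic a radiation response.

That leaves pure Matrigel, where ordinary serum medium produces no invasion. The stimulus must therefore come from a different feed. Spot onto 4 mg/mL Matrigel and supply equal parts complete endothelial growth medium and medium conditioned by cancer-associated fibroblasts, which sustains invasion on an intact gel through day seven.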